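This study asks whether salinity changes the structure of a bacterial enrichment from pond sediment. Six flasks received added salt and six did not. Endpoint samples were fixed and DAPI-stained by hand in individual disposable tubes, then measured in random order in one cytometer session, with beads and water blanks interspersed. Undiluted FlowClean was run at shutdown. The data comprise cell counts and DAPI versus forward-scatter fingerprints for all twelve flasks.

A hasty report might blame fingerprint differences on the undiluted cleaner and discard sound data. That concern applies when an automated sampler incubates cells in a shared path recently washed with FlowClean and rinsed twice. There, neat or 10% cleaner can distort patterns, probably through residue, and a 1% dilution is the appropriate starting wash. Here, staining took place in fresh tubes and the cleaner entered the instrument after the last measurement. It could not have affected these cells, so the standard analysis will proceed.

We will check bead positions for drift and inspect blanks for background. One cell gate and one set of subpopulation gates will be applied to every file. Each gate count will be divided by the sample's total cell count, and Bray–Curtis dissimilarities will be calculated from these proportions. Salt treatment will be tested by PERMANOVA, with the flask as the experimental unit, alongside a check of within-group dispersion. We will report the effect size and the gates that differ most. The shutdown procedure needs no change.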